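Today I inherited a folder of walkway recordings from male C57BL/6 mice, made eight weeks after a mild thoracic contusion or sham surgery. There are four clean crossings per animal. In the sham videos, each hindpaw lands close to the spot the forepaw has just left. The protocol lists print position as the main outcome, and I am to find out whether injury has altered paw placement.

Print position can miss an injury when healthy animals already place their paws abnormally, as A/J mice do. With that strain, I would look to girdle support. These are C57BL/6 mice whose shams place their paws normally, so I will follow the protocol. I will measure the distance from each hindpaw print to the preceding forepaw print on the same side, average the four crossings per mouse, and compare injured with sham animals using a two-sided test. A larger distance that survives adjustment for speed will indicate impaired placement.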